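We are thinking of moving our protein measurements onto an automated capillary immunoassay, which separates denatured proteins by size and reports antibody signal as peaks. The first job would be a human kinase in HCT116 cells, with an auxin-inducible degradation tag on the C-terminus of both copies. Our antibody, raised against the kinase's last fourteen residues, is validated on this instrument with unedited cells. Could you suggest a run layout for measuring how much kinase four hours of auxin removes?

The customary layout compares treated cells with an unedited standard, but it assumes that your antibody still binds after tagging. That assumption fails on denaturing blots of Plasmodium falciparum, where serum against the C-terminal tail of the protein MTRAP misses a fusion carrying the degradation tag DDtm on that tail. Your kinase may or may not share the problem. If it does, you would get a flat trace regardless of auxin.

Spend the first run on unedited cells and untreated tagged cells. Probe each with your antibody and, in separate capillaries, one against a distant part of the kinase. Look for a peak unique to tagged cells, shifted upward by roughly the tag's mass.

If both antibodies find it, either is usable. If only the distant one does, adopt that one. If only yours does, confirm the peak with an antibody against the tag. If neither does, verify the distant antibody, then tag integration and expression.

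With the accepted antibody, measure loading-normalised peak areas in the linear range, and report 1 − (treated tagged / untreated tagged).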